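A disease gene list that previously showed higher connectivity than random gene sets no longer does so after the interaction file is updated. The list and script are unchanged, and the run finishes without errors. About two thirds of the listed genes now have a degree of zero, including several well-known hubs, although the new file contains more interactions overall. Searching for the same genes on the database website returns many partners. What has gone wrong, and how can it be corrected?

This is almost certainly an identifier mismatch between the list and the new file. The script is probably assigning zero to genes it cannot find, or adding them as isolated nodes.

Most likely the file uses a different identifier type or format, such as UniProt accessions instead of symbols, or added prefixes or version suffixes. The columns may also have moved, so that the script reads aliases. Renamed gene symbols alone would rarely affect two thirds of a list.

To check, search the raw file for one missing hub by both symbol and accession, and compare its rows with the old file and with a gene that still works. If it appears under another name or column, fix the parsing and map both list and network to one stable identifier, such as Entrez Gene ID, using the HGNC table. If it appears exactly as expected, count rows after each filter, since changed evidence labels or score scales can silently discard edges. If it is absent, check for the wrong species, a subset or an incomplete download.

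Then rerun, drawing the random sets from the corrected network. Make the script report unmatched genes and stop if more than about 10% are missing. Until then, use the old release and record its version, because the new result says nothing about the biology.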